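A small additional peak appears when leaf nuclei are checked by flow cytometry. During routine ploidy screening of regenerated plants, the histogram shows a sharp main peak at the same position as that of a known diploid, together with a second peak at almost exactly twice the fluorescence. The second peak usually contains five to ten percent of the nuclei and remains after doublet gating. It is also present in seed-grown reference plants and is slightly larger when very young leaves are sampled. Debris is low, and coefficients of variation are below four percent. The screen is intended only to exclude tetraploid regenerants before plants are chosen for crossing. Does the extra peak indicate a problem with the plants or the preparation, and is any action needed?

No, the plants and the preparation are fine. The second peak is the normal 4C population, made up of nuclei in G2 and possibly some that have endoreduplicated. Young leaves contain more dividing cells, which explains the increase, and its presence in seed-grown plants shows that it does not come from regeneration.

Continue scoring by the position of the lowest peak against the diploid reference, using leaves of similar age. A tetraploid would lack the 2C peak, with its first peak at 4C and usually a small one at 8C. Retest a plant only if its 4C fraction is far above the reference range, using a leaf from another shoot to check for mixed ploidy. Plants with the pattern described can go forward for crossing.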